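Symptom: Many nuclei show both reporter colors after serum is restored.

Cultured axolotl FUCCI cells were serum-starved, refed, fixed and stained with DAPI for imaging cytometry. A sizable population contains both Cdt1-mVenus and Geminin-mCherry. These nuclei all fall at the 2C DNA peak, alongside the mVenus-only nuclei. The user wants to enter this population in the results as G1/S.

Diagnosis: This is the expected appearance of cells approaching replication. Double-positive counts become misleading when they include cells near division, because the axolotl Cdt1 probe can reappear in late G2 while mCherry is still present. When color is the only evidence, separating the groups takes an EdU pulse spanning G2 plus M, which labels G2/M cells and leaves G1/S cells unlabeled.

Here, the DNA measurement already answers the question. A cell in G2 has copied its genome and would lie at 4C. Every double-positive nucleus in this sample lies at 2C, so late G2 cells are not inflating the count.

Action: Score the population as G1/S in the ordinary way, dividing its count by the total number of nuclei scored. Tally mitoses by condensed chromatin, and assign mVenus-only nuclei to G0/G1 and mCherry-only nuclei to S/G2. No EdU experiment is needed.

Note: Laboratories have had mixed results with the late overlap, so check the DAPI histogram for double-positives at 4C whenever you change culture conditions.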